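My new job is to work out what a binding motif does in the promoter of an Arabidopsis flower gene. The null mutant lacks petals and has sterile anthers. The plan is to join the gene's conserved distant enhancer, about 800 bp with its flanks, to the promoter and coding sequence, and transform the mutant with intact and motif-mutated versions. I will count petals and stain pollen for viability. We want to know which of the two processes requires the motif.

Most people would first check that the intact construct rescues, then call the motif essential for whatever the mutated version fails to restore. But rescue only tells me that 800 bp is enough while the motif is there. It doesn't tell me whether the omitted flanks would let the plant manage without it.

Lotus *NIN* is the reason to care. In null mutant hairy roots, mutating the promoter motif PACE appears to abolish nodules with a 1-kb enhancer fragment, though that loss rests on pictures rather than total counts. With 5 kb, nodules still form. Perhaps the short piece is barely strong enough, or perhaps the flanks hold a substitute element. Whether other genes or stable lines behave this way is unknown, so I need to check mine.

First, and most important, I will clone a second enhancer fragment with a few kilobases of native sequence on each side of the core. The promoter, coding sequence and vector stay the same.

Second, I will build four constructs: short intact, short mutated, long intact and long mutated.

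Third, I will transform the null mutant with all four in one batch, alongside an empty vector, and keep several independent lines of each. Otherwise a difference between batches could pass for an effect of length.

Fourth, I will confirm that both intact constructs rescue, and record petal number and pollen viability separately. The motif could be needed for one and dispensable for the other, which a single fertility score would hide.

Last, I will compare lengths for each process. If they agree, the short fragment is adequate for that comparison, and I will confirm any requirement by editing the motif at the native locus. If only the short mutated construct loses a process, I will continue with the long fragment and will not call the motif essential for that process.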